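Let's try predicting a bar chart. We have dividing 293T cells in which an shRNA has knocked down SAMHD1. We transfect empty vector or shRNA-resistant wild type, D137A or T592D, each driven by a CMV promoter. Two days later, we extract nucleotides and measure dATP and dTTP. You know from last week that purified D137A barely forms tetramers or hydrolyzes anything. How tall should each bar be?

A specialist would notice where residue 137 sits. It belongs to an allosteric site, so we are filling these cells with a protein whose catalytic machinery is still there. You may want to draw its bar level with empty vector, but that can overestimate the remaining pool. High protein concentration, cellular GTP or leftover endogenous subunits might compensate for poor activation. Those explanations are untested, but none would repair a broken active site.

First, sort your mutations into catalytic and regulatory ones. Draw empty vector high, wild type low and T592D near wild type. Put D137A between high and low, in pencil, because only a pilot will give you its height.

Second, and most importantly, add the control we forgot. We need a catalytic mutant such as D207N, with a blot showing matched expression. That is our null.

Third, calculate retained depletion for each nucleotide: R = (empty vector − mutant) / (empty vector − wild type). Zero means the pool was untouched, and one means it fell as far as with wild type. Get your uncertainty from independent transfections, and compare each mutant with both controls. Don't read R as a fraction of catalytic rate, because cells also make and consume dNTPs.

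Fourth, if R exceeds zero, ask why. Lower expression toward endogenous levels to test abundance, and repeat in knockout cells to test for help from native subunits.

Fifth, confirm that D207N gives an R near zero, and verify the ranking another way, perhaps by pairing single-nucleotide incorporation with LC-MS/MS.

Sixth, measure any downstream phenotype separately. A mutant can stop restricting LINE-1 while still depleting dNTPs.

The evidence for this ordering is narrow, and results across labs are mixed, so test it in your own cells. It may not carry over to endogenous expression, nondividing cells or other enzymes.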